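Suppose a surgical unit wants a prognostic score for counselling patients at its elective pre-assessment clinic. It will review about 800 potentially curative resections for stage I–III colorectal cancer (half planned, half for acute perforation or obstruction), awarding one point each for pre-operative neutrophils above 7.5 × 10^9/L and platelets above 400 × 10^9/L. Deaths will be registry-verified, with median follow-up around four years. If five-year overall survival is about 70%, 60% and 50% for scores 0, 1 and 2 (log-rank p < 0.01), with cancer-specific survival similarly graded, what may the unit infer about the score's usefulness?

The score will be used in elective patients, yet half the cohort presents with perforation or obstruction. These emergencies raise neutrophils acutely, and sometimes platelets, while independently worsening survival through perioperative death, more advanced disease and recurrence. Higher scores will therefore be enriched for emergency cases.

The question is whether that enrichment could produce a 20-point gradient. As a rough illustration, suppose five-year survival is 75% after elective surgery and 45% after emergency surgery, with the score having no effect in either group. If emergencies make up 20%, 55% and 85% of scores 0, 1 and 2, survival would be about 69%, 59% and 50%. Plausible differences in case mix can thus reproduce essentially the whole result. The small p-value does not address this, and neither does cancer-specific survival, because obstructing and perforated tumours also recur more often.

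Tumour-associated inflammation may still carry real prognostic information in elective patients, but the pooled figures cannot show how much. Relatively few elective patients are likely to score 2, so that estimate would mainly describe people unlike those attending the clinic.

The unit may infer only that the score is associated with survival in this mixed cohort, probably in large part because it marks emergency presentation. It should not quote 70%, 60% and 50% at pre-assessment. The roughly 400 elective cases should be analysed separately, using clinic-time counts, to test whether the score adds to age, fitness and clinical stage. A weaker, less precise gradient is likely, and would need validation before use in counselling.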